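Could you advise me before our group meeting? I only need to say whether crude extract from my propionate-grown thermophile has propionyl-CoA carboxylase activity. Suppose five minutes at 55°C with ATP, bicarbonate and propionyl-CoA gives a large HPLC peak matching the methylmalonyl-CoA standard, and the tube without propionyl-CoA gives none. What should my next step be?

Calling this inconclusive just because the assay ran hot would throw away a good answer. Concern arises when a thermophile's extract shows little or no thioester. On thin evidence, such an extract can still yield free methylmalonate, possibly because the product hydrolyzes or activity is too weak to see directly.

You, however, would have a clear product peak that requires substrate, and that is enough to demonstrate activity. Any unseen loss could not undo it. Present the reaction, control and standard traces together, and report that the extract has the activity.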